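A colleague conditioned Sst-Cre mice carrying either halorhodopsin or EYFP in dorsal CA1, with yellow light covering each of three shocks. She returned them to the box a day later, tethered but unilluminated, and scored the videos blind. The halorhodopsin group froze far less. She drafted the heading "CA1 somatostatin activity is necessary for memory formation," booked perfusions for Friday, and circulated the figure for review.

Postpone the perfusions and silence the same cells again, in both a novel box and the training box. Silencing during shocks releases some pyramidal cells from inhibition and probably draws them into the memory. Ordinary cues may reactivate them poorly, so the present figure could look identical whether or not the mice learned.

Run the sessions promptly, with tethers and without shocks. Make the novel box clearly different, and counterbalance which box comes first. Allow two minutes without light for generalized freezing to settle, illuminate for three minutes with the same fibers, wavelength, and power, and finish with two unlit minutes. Keep the existing test as the measure of natural recall. In a replication, start about 24 hours after conditioning and place these sessions before that test, or counterbalance the order.

For each animal in each box, subtract the opening period's percent freezing from that under light. Compare this with EYFP mice given identical shocks and illumination. Plot 30-second bins, expecting any rise within roughly a minute and a decline afterward.

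Add halorhodopsin mice shocked without light, which should show no rise. Future animals should also get three minutes off and three on before conditioning. Evoked freezing in either check points to a direct behavioral effect.

The heading then depends on the outcome. Reversible freezing that requires prior pairing, in either box, means a fear memory formed. It need not include the context, because silencing could serve as a conditioned cue. Recovery only in the training box suggests that retrieval needs context plus silencing. Read that box cautiously, since natural recall can mask a rise and silencing can disrupt recall. Low freezing throughout, with confirmed silencing and controls that learned, would fit impaired formation or consolidation without proving it.

Not every lab sees recovery, and it should not be assumed for other cell types, so check it in this preparation.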